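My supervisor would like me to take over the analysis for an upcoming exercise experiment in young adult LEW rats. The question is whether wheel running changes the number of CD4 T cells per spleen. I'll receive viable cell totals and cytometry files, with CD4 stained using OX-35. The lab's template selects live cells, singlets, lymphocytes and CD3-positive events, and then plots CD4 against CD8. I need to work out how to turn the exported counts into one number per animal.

A rushed count of every CD4-positive lymphocyte would overstate the T cells in these spleens, because most LEW marginal zone B cells have surface CD4 and many are as bright as T cells. That error arises when CD4 alone is allowed to define a T cell.

Our template selects single, CD3-positive cells before it looks at CD4. The B cells are CD3-negative, so they have already left the analysis by then. I can use the gates as they stand, with no added stain or control.

What remains is the arithmetic. I'll divide the number of CD3-positive, CD4-positive, CD8-negative events by the number of all live single cells, and multiply by that spleen's viable cell total. I mustn't multiply the total by the CD4 percentage within the CD3 gate, since that percentage refers only to T cells.

I'll run the existing template on every file and compare CD4 T cells per spleen between running and sedentary rats, treating each animal as one observation.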